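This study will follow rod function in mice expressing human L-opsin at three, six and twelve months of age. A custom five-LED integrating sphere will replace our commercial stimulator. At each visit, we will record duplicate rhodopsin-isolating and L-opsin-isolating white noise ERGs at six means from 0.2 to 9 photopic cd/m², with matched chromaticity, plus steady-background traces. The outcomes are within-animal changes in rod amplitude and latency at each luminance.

The customary analysis would find a trough and then a peak in every trace. However, at roughly 2.5 to 10 cd/m², rhodopsin modulation can yield a mirrored cone response of nearly full size, whose trough near 40 ms would pass for the rod N1. Changing the stimulator should not be expected to remove this.

We will therefore sort the waveforms at each visit before measuring them.

1. We will cross-correlate responses and noise with pigment excitation, since individual LEDs may run in counterphase.
2. For each rhodopsin waveform exceeding noise, we will calculate signed correlations with the dimmest rod response and the negated L-opsin response at its own luminance.
3. Only rod-shaped waveforms will enter the longitudinal curves. Inverted ones will be displayed separately, neither flipped nor scored as zero.
4. We will measure troughs from the first 6 ms of baseline, P1 from N1, and latencies from zero lag.

Because the reversal is not reported consistently across laboratories, we will establish whether and where it occurs in our sphere, flagging levels whose duplicates disagree.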